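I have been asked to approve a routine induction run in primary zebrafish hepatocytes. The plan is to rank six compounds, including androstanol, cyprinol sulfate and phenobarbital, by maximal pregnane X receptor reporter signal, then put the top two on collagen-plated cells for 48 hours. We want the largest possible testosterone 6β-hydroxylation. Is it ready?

Four compounds would be eliminated by cells other than the ones we care about. A preliminary screen preserves rank only if its differences from the real system affect all candidates about equally, and chemically unlike candidates give me no such assurance.

Here the steroid and bile salt look good in the reporter but fall short in hepatocytes, which may metabolise them faster. That explanation is untested. Phenobarbital could miss the cut, although it yields around twice androstanol's activity, even without a constitutive androstane receptor in fish.

I'll send the plan back. Reporter curves should set our approximate doses, and all six compounds should go onto hepatocytes for the 48 hours. Phenobarbital is half-maximal near 0.9 mM, so I'll take it to 3 mM and check viability. We will pick the winner from the fitted hepatocyte maxima.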